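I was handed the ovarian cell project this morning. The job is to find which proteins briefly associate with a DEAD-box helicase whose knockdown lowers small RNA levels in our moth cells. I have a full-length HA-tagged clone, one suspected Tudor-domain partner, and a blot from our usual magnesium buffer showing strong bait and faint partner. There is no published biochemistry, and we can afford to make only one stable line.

I will make that line with wild type and try stalling the helicase at lysis, using 1 mM EDTA in place of magnesium and no ATP, washes included. Blocking hydrolysis may keep partners aboard. Vasa's motif II E→Q trap is tempting, but here it might clamp RNA and still lose my partner.

Support for chelation is thin, so I will also try magnesium alone and magnesium plus AMP-PNP, comparing partner per recovered bait against untagged cells. Nucleotide can recruit or evict proteins, so samples with and without it go to mass spectrometry.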